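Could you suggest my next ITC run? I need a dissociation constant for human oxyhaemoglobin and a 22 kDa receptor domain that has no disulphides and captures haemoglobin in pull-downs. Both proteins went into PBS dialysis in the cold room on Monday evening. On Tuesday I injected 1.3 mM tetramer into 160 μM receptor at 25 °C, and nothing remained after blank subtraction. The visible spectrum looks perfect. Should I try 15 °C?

Remake the samples before changing the temperature. Above about 1 mM tetramer, a night in plain buffer can leave oxyhaemoglobin and its partner unable to interact, even at 4 °C. Superoxide and peroxide from the haem probably damage surface residues, which your spectrum cannot reveal. That mechanism is inferred, and the observation comes from one system, so my plan includes a control.

Start with fresh proteins, because reductant may not repair Monday's samples. Dialyse both overnight at 4 °C against PBS with fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre. Keep your concentrations and temperature, inject 2 μL at a time, and subtract a full haemoglobin-into-dialysate run to remove the heat of tetramer dissociation.

As a cross-check, gel-filter fresh proteins into one buffer and immediately titrate 600–800 μM receptor into 20–40 μM haemoglobin, subtracting a receptor-into-buffer blank.

For the control, try a known binder. If it recognises protected haemoglobin but not Monday's batch, handling was responsible. Move to 15 °C only if sound samples still give nothing.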